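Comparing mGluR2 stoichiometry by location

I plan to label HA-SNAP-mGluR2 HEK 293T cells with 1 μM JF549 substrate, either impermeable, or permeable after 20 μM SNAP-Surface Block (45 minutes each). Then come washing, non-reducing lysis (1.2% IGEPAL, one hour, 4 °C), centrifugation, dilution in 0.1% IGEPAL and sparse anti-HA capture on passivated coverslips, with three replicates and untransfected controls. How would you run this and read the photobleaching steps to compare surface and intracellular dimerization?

The key detail is the non-reducing lysis. mGluR2 protomers are joined by an extracellular disulfide and a substantial hydrophobic interface. For detergent to scramble the pools, these dimers would have to separate and re-pair, or free subunits find partners, in a cold, dilute lysate. That is unlikely to be appreciable in an hour, so the counts should reflect the original complexes.

Run both preparations in parallel, diluting to well-separated spots, and image by TIRF at 561 nm with identical settings until nearly everything bleaches. Untransfected lysates should give very few spots. Score several hundred traces per replicate, blind, as one, two, three or more steps, or unscorable.

Incomplete labelling makes some dimers bleach in one step. With labelling efficiency p, the two-step fraction of visible dimers is p/(2 − p), or about 67% at 80% efficiency. Compare that fraction across the three replicates, using surface receptors as the dimer benchmark. Similar fractions indicate similar dimerization, while excess one-step intracellular spots, at comparable labelling efficiency, indicate more monomers.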